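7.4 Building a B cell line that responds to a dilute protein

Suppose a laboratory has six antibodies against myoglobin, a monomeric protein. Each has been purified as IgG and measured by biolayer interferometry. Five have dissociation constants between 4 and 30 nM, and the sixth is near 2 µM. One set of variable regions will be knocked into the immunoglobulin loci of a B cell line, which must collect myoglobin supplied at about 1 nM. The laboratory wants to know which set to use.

The choice should rest on binding measured on B cells. Interferometry, like surface plasmon resonance, describes the purified antibody. As a membrane receptor, a nominally weaker clone can capture more antigen and hold it much longer, even with a monomeric antigen and equal receptor numbers. The instrument marks the micromolar clone as a poor prospect but leaves the other five unresolved.

1. Express each candidate as membrane immunoglobulin in B cells lacking their own receptor. Include a nonbinding control.
2. Stain surface immunoglobulin with a Fab, which avoids crosslinking, and analyze the same narrow intensity range for every clone.
3. Titrate singly biotinylated myoglobin from below 1 nM to saturation.
4. Repeat with unlabeled myoglobin, detecting it with a noncompeting antibody after quick, identically timed washes. Calculate occupancy as (signal − background)/(saturated signal − background). This value reflects both binding and retention.
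5. Load labeled myoglobin, add excess unlabeled protein, and sample over time. Fit signal = background + amplitude × exp(−koff × t), and take 0.693/koff as the half-life.
6. Rank by occupancy near 1 nM, with half-life as support. This ranking decides the matter, even if it contradicts the instrument.

To confirm function, preload cells with low-nanomolar biotinylated antigen, crosslink with avidin, and record calcium alongside an anti-IgM control. Responses to very high doses of soluble antigen are unsuitable for ranking because they can favor a receptor that lets go quickly. If a mouse line is to follow, first test the host's antigen, transfer cells into the intended strain, and stain spleen and draining nodes for captured antigen about a week later.

Evidence for such reversals is narrow, and their cause is unknown. Isotype, membrane context and biosensor error may all contribute. Membrane expression need not strengthen binding, so each clone requires its own measurement.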